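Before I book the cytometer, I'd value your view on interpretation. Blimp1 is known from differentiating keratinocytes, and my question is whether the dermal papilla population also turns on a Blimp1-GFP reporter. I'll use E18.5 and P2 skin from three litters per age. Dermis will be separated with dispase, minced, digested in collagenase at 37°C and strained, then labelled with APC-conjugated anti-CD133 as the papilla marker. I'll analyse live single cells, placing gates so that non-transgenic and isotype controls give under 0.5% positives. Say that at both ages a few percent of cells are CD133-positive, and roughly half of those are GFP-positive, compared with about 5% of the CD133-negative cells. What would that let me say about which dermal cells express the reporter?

Let's start with what this preparation relies on. Dispase splitting and CD133 sorting of papilla cells are established for late embryonic and newborn mouse skin, where the epidermis peels away, the dermis digests readily and papillae still carry CD133. Our samples have those properties.

Could Blimp1-expressing keratinocytes mislead us? Some follicular epithelium will stay in the dermis, but to explain our result it would have to supply about half the CD133-positive gate. Differentiating keratinocytes are largely CD133-negative and are poorly released by collagenase, so that is unlikely. They could more easily contribute to the 5% in the negative gate.

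We should also keep the denominators straight. If 3% of cells are CD133-positive, double positives make up 1.5% of the total, while GFP-positive, CD133-negative cells make up nearly 5%. Only about a quarter of the green cells would then carry our papilla marker.

We can therefore say that, at both ages, roughly half of the CD133-defined papilla population expresses the reporter, about ten times the frequency among the remaining cells. Expression is neither uniform in that population nor exclusive to it, and sections would locate the other green cells. The plan answers your question, so we can book the cytometer.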